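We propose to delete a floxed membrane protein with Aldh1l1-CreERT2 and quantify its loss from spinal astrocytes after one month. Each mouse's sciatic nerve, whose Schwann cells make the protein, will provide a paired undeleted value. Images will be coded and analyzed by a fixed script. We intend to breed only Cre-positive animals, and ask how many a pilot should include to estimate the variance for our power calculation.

Observer bias is the usual objection to intensity measurements, but coding and automated analysis answer it.

My concern is that the pairing treats a label established in one tissue as exclusive throughout the body. Lineages outside the original survey often share such labels. F4/80, for example, is used to identify macrophages, but in cold-exposed brown fat it includes dendritic cells, which probably contribute most of the apparent macrophage division.

If your driver similarly includes sciatic glia, both members of each pair will lose protein. Astrocyte deletion will look too small, and variable deletion in nerve will enter your variance estimate. More mice would only measure the wrong contrast more precisely.

Aldh1l1-CreERT2 cannot be assumed to spare peripheral nerves. Aldh1l1 is present in tongue Schwann cells, and the line can reduce a floxed protein in tongue nerves. That evidence is narrow, so sciatic involvement remains a suspicion. Before fixing numbers, breed Cre-negative littermates too, and give both genotypes tamoxifen. Co-stain sciatic nerve for Aldh1l1 and S100, compare glial target staining, and if possible count Cre reporter activation among SOX10-positive nerve cells. Base the power calculation on spinal staining between genotypes, with each mouse contributing one average.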